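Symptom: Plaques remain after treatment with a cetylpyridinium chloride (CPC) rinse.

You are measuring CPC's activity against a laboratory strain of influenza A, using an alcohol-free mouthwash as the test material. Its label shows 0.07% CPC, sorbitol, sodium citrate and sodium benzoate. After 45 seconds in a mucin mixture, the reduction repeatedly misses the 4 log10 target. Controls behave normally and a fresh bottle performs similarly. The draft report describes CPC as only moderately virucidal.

Likely cause: Benzoate may be holding back the CPC, possibly by encouraging micelles that deplete free surfactant. The loss can be enough to turn a pass into a failure, and every bottle will share it.

Test: Prepare 0.07% CPC from the pure compound. Assay it alone, with benzoate, and with citrate, using the mouthwash's excipient levels. Include the mouthwash and ideally a CPC-free vehicle, all at equal pH, mucin load and exposure time. Stop the reactions promptly on spin columns, and confirm virus recovery and cell tolerance. Process controls the same way and take log10(control titer / treated titer).

Interpretation: An additive that reproducibly lowers the reduction is an antagonist. When CPC clears all plaques both with and without it, dilute both or shorten contact. If the recombined ingredients do not match the mouthwash, investigate other components and the actual CPC content.

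Remedy: Base statements about CPC on the pure compound. Without that test, say that this formulation missed the target and probably understates CPC. Do not add an assumed correction, because the supporting evidence is limited to one strain of another virus.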